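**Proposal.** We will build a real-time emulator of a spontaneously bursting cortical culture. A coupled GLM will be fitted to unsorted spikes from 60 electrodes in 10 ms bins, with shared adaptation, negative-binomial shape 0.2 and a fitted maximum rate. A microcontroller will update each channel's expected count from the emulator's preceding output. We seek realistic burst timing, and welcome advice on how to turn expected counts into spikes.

**Review.** The open choice sits inside a recurrent loop, so it helps determine the dynamics. Strong positive feedback with a bounded output can create a state that persists until something knocks it down. Unusually large outputs cannot raise it much, but a succession of small ones can topple it. Two generators with equal means may therefore give it quite different lifetimes.

That state is your burst. The convenient generator would be Poisson, which resembles the fitted distribution during quiet periods. At one expected spike per bin, however, it yields roughly half as many zeros. The emulator would linger in bursts even with every weight copied correctly.

Although the evidence is qualitative and narrow, negative-binomial noise seems chiefly to shut bursts off. Expect Poisson generation from these weights to burst often and for too long. Nor should you refit under Poisson for consistency, since that gives very few bursts.

Specify the generator as part of the model. For every channel in every bin, draw an independent g from Gamma(shape 0.2, scale 5), then draw the count from Poisson(gλ), where λ is the expected count. This reproduces the fitted distribution exactly. Accept the device once its free-running burst durations, sizes, intervals and activation order agree with the culture's.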